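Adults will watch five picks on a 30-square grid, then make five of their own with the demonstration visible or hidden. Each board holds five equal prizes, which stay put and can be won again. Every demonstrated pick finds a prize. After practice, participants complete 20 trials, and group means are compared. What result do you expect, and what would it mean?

Model answer: Averaging can disguise a large change in one component, much as whole-cell assays overlook a signal switched off at just one membrane. In demonstration tasks, hiding can make a minority copy everything, failures included, and their losses pass for widespread forgetting unless people are classified individually.

That requires demonstrated failures to copy. Here every pick succeeds, so an exact copier and a thoughtful reward seeker choose the same squares, and copying costs nothing.

I expect the visible group to score near five, and the hidden group lower to the extent that locations are forgotten. Compare mean prizes as planned, and report the difference, with its confidence interval, as the memory cost.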